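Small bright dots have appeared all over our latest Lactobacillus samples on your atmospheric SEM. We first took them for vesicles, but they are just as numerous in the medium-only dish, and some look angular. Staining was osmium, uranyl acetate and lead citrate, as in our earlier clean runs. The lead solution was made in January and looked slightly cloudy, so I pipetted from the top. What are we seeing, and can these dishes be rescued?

You are almost certainly seeing lead carbonate. Lead citrate absorbs carbon dioxide as it ages, and once it is cloudy, fine crystals remain even at the top. The angular shapes and equal numbers in the medium-only dish rule out bacterial vesicles as the explanation.

Rescue is worth trying on the medium-only dish first. Rinse with water, apply 0.5 to 1% acetic acid for about a minute, rinse thoroughly and reimage, keeping the window wet. If the dots clear, try one sample dish. Acid also removes useful stain, so you may need to restain. Rescued dishes should serve for cell shape and arrangement, but prepare new ones for vesicle counts.

Send the January bottle to hazardous waste and make fresh stain with boiled, cooled water and carbonate-free sodium hydroxide. Pass it through a 0.22 µm filter just before use, stain for two to five minutes under a cover with sodium hydroxide pellets nearby, and rinse with boiled, cooled water. Storing it in a capped syringe without air helps it last.

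Run one blank before committing more samples. If dots persist, image another after the uranyl step, since residual phosphate from PBS or MRS medium precipitates uranyl ions. Extra water washes beforehand fix that. If your cells are already bright enough after uranyl acetate, simply omit the lead.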